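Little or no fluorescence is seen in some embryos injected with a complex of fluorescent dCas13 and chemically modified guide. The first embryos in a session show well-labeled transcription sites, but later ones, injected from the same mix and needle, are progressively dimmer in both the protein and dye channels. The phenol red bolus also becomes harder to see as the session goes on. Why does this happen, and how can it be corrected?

The later embryos are most likely receiving less material because the needle is gradually clogging. Phenol red does not depend on the complex, so its fading along with both fluorescent channels points to delivery rather than degradation or bleaching.

To distinguish the causes, inject into mineral oil over a stage micrometer at the start and again when the bolus fades. A 1 nL drop is about 125 µm across.

1. A smaller drop indicates a partial blockage from protein aggregates, yolk or chorion debris. Spin the assembled mix at full speed for 5 to 10 minutes at 4 °C and load only the supernatant. If a clearing pulse does not restore flow, change the needle, or clip the tip slightly and recalibrate. If the mix is cloudy or leaves a fluorescent pellet, lower the complex concentration or keep the salt closer to that of the protein's storage buffer.

2. A normal-sized but pale drop that darkens after several pulses means that medium is being drawn into the tip and diluting the mix. Raise the balance pressure until there is a barely detectable outflow, and expel the diluted portion before continuing.

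3. A small drop that persists with a fresh needle suggests falling pressure. Check the gas supply, tubing and needle holder seal.

For the next session, pull several needles in advance, keep the stock on ice and load only 2 to 3 µL at a time. Check the drop size every 20 to 30 embryos, and keep the tip submerged during pauses because it dries quickly in air. Avoid simply raising the pressure to compensate, since a blockage can clear suddenly and deliver an overdose. If the drift continues, use a freshly loaded needle for each batch.

Keep embryos grouped by injection order and screen for comparable overall fluorescence before imaging. Exclude the dim ones, since missing spots in those embryos do not show that transcription is absent.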